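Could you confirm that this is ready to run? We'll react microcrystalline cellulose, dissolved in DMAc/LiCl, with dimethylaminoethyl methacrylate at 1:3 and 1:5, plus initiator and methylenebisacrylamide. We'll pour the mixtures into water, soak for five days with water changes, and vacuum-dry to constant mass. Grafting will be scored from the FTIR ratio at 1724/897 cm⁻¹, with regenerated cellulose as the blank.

Most people would ask about leftover monomer, but your long soak and drying cover that.

I'm more concerned that you equate everything left behind with the desired product. A competing process can add to such a total while being absent from the blank. Sirt4 assays overcount this way: a peptide can trigger cofactor breakdown without being converted, and the no-peptide control never shows it.

Your competing process is crosslinking into insoluble microgel, which gets buried in the precipitating cellulose. At these feeds, expect ratios ten or more times too high, with most of the supposed graft being gel.

Add a separation before the water, while the particles, about 30 µm wide, are still free. Dilute fivefold with DMAc/LiCl, centrifuge at 1,450 × g for 10 minutes, and put the supernatant through a 10–16 µm sintered funnel. Then run your workup on the clear filtrate and report its ratio as a relative grafting index.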